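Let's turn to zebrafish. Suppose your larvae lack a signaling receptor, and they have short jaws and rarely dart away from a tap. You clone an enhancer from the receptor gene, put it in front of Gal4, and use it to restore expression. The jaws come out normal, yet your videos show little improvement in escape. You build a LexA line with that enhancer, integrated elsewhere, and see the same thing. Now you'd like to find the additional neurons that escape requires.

Before you go hunting, ask what those two lines share. They share the enhancer fragment, and a driver carrying such a fragment can disturb one trait while leaving another intact. You may have repaired escape with the receptor and broken it again with the delivery tool.

So first, and above all, raise larvae with normal receptor function that carry each driver and no effector. Match the copy number to your rescue, and compare them with driverless siblings. Score jaws and escape separately, because a fish can look perfect and behave badly.

Second, compare the lines. If both impair escape alone, suspect the fragment. A different enhancer in the same vector and site helps exclude the vector, though in fish you'll need targeted integration for that.

Third, put your rescued mutants beside the driver-only larvae as well as wild type. If the driver-only fish escape poorly, weak rescue can't locate anything.

Fourth, get a driver from an unrelated gene, ideally a sparse one, that reaches your candidate neurons. Confirm the overlap with an endogenous reporter, and check that it's harmless alone.

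Fifth, repeat the rescue and any knockdown with the same effectors, in fish entirely free of the suspect construct. Full rescue, plus a knockdown that reproduces the defect, points to the new driver's cells. See which of them express the receptor before you credit the overlap.

Sixth, revisit your intersections and subtractions. Any that contain an interfering fragment are good only for anatomy and unaffected traits.

What if the drivers alone are fine? Then consider coverage, timing, dose, isoform, and background. The evidence for this problem is narrow and comes from flies, so your own controls must decide it for fish. Perhaps the extra enhancer ties up scarce transcription factors, but that is untested. Don't assume it just lowers native expression and that supplying more receptor will cure it.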